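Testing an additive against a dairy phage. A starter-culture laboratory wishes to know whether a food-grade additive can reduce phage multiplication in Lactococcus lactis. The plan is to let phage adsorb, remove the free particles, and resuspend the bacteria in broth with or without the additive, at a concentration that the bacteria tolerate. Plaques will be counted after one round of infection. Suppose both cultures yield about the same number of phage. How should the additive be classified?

A quick verdict of "cannot lower phage yield" would turn a result from one treatment schedule into a property of the additive. Continuous exposure seems the most demanding test, but it can conceal strong inhibition.

The known example comes from animal virology. During one cycle of enterovirus D68 in H1HeLa cells, 20 mM ammonium chloride supplied from the end of adsorption slows growth by about an hour and leaves final yield normal. Supplied for the first time at three hours, in the exponential phase, it lowers titer sharply and reduces viral RNA. It is not established that this carries over to phages or food additives. The dairy laboratory should therefore make its own comparison.

Begin with a single-cycle growth curve without additive. Because phage accumulate inside the bacteria before lysis, include intracellular particles in the counts. Locate the middle of the exponential rise and use it as the second addition time. The enterovirus timing does not transfer, and an arbitrary late addition can miss a sensitive period.

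Next, divide an infected culture into four sets. The first receives additive just after adsorption, and the second receives the same concentration at the midpoint. The third and fourth are their additive-free controls, with broth changes at the corresponding times. Keep the additive present once it has been introduced, harvest all sets together, and count plaques.

For each schedule, divide the treated titer by the matching control titer. A lower ratio after midpoint addition means that scheduling matters for this phage. Describe it as a window of sensitivity, since timing does not by itself identify the affected step. Repeating only the continuous treatment, however carefully, cannot supply this information.

Classify the additive once both ratios are available. Record it as inhibitory on any schedule that lowers yield, and if neither does, record a negative result for that concentration at those two addition times.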